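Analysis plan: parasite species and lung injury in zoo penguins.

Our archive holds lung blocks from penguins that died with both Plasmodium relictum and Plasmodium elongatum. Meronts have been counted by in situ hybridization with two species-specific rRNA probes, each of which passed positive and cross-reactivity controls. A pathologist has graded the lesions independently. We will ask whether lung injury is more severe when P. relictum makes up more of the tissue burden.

Plotting lesion grade against shares of the summed counts could blame the wrong species. Even validated probes can miss meronts, making a lung appear dominated by whichever parasite is better labelled.

We will therefore recut every block, placing a genus-probe section between the two species sections and adding one for haematoxylin and eosin. Matched regions, excluding blood stages, will give meront densities R (relictum), E (elongatum) and G (genus). Replicate genus sections will define sampling variation.

Where R + E matches G, the share will be R/(R + E). A clear excess will prompt checks for cross-hybridization or weak genus staining. Where the sum falls short, we will record 1 − (R + E)/G as unassigned and carry forward the interval from R/G to 1 − E/G.

We will claim an association with injury only if it holds wherever the shares lie within their intervals, allowing for sampling error. Birds lacking a genus section will contribute detection data only.

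These intervals have not been validated, and assume equal genus-probe detection and no third species. We will check for additional species by sequencing.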